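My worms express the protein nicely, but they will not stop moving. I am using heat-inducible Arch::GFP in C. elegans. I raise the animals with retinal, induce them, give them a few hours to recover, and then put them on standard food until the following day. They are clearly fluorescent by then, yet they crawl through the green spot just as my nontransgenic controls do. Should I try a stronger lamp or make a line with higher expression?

Change the feeding first, because your Arch probably has no chromophore. A few hours after induction there is hardly any working protein, and full activity takes around 12 hours. Unbound retinal appears to last only about 6 hours once you remove the supply. Neither more light nor more protein can replace it, and GFP shines either way.

You can check this today. At 24 hours after induction, put half your worms on bacteria containing 500 µM all-trans-retinal and leave the rest on standard food. Keep both in darkness for at least 3 hours, then illuminate them identically. Existing Arch loads in that time, so most of the fed transgenic animals should stop if cofactor was the problem. If they do not, check your power per illuminated area. About 11–16 mW/mm² at 550 nm should suffice.

In future, leave the worms on retinal through testing, or until 24 hours after induction. Once loaded, Arch works for a day or more on standard food. The evidence for these times is thin, so keep continuously fed and never-fed controls.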